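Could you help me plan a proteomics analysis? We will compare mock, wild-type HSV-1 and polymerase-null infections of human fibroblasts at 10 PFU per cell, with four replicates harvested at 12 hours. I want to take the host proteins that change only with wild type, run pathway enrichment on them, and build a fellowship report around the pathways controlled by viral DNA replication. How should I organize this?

Sort out what your protein list means before running enrichment. A polymerase-null virus makes around 20-fold less viral RNA than wild type, so you are changing expression as well as replication. Host tRNA induction would pass your filter, although a nonreplicating mutant lacking the regulator ICP4 triggers it about as strongly as wild type. Some of your proteins could behave likewise.

Add an existing ICP4 mutant as a fourth condition. From parallel wells, measure viral genomes by qPCR and total viral RNA by sequencing with spike-ins. Include a later harvest to catch delayed changes. Then split your list into changes retained with the ICP4 mutant and changes lost with both mutants.

For the first group, once qPCR confirms the block, you can safely write "does not strictly require genome replication." Writing "replication plays no part" would go too far. For the second, "sensitive to loss of polymerase or ICP4" is defensible. "Controlled by replication" overreaches, because the ICP4 mutant also makes severalfold less viral RNA and is deficient in early and late proteins.

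Run enrichment on the two groups separately, under those narrower descriptions.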